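Dear student,

A test tuned on well-behaved examples can be blind to much of what nature offers. People who sequence bacterial communities sometimes raise their minimum abundance until a laboratory mixture gives the right species count. All its members are plentiful, so none is harmed. Natural samples contain many scarce species, which the same setting deletes. A control can vouch only for cases like itself. With that in mind, I turn to your plan.

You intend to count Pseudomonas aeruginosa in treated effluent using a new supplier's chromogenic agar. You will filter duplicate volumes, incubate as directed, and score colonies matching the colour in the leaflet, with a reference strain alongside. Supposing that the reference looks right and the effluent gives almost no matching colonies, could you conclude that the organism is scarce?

You too would be judging a varied population by a uniform standard, which cannot reveal what it excludes. The leaflet's colour is your cutoff, and the reference strain your laboratory mixture. Wild colonies of another shade would go uncounted, so the scarcity might be false.

For your agar this is only a suspicion. On RAPID'P. aeruginosa agar, though, most true effluent colonies are brown-tinged despite the advertised blue, and purely blue or green ones are mostly other organisms. Restreaking directly on that medium is a cheap confirmation, since about a quarter of presumptives fail and almost all true ones regrow. The reason is untested, and the benefit doesn't extend to mPA-C agar, so check yours.

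Take every colony from several membranes, streak each on both your agar and a non-selective one, and identify them all by MALDI-TOF. Widen your colours if true colonies lie outside them. Adopt restreaking only if it sharply cuts false presumptives while losing hardly any P. aeruginosa.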